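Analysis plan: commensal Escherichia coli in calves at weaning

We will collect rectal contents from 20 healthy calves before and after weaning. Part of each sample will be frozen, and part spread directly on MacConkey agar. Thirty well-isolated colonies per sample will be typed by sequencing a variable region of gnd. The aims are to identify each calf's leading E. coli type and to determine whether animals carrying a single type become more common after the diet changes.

Only well-isolated colonies are eligible for typing, yet both aims concern the whole population. With chicken Campylobacter, such picks can miss abundant, culturable types and point to the wrong leader, and extra picking does not help. Whether calf E. coli behaves likewise is uncertain, so we will check.

We will deeply sequence gnd amplicons from bead-beaten frozen material and from a harvest of all plate growth, including confluent zones. Diluted extracts will undergo triplicate high-fidelity PCR, with blanks and a known mixture to reveal contamination and amplification bias. Exact variants will be cleared of chimeras, sequences with stop codons and those with at most ten reads overall. Depth will be equalised once rarefaction curves plateau.

Direct reads will determine ranking and diversity, while harvests will indicate culturability. Their respective proportions, pᵢ and qᵢ, will be compared as 1 − Σ min(pᵢ, qᵢ). An unpicked type at frequency p will be flagged as systematically missed when (1 − p)^30 is tiny. No calf will be classed as carrying a single type from colonies alone.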